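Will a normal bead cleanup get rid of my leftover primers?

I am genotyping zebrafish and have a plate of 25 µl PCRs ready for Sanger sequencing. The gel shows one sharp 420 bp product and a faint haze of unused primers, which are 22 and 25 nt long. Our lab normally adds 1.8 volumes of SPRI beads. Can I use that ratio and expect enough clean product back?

That gel pattern arises because PCR primers are supplied in excess, so some remain single-stranded and unused beside the finished duplex. During cleanup, PEG and salt drive long DNA onto the beads while very short strands stay dissolved.

Poor recovery becomes a concern when the molecule you want is itself a short single strand, roughly 20 to 70 nt. Capturing those takes added isopropanol matched to their length, and even 40% leaves most DNA under 40 nt behind. Your wanted molecule is a 420 bp duplex, which binds well under standard conditions. The only short strands are the ones you want to discard.

So use your normal ratio. Add 45 µl of beads to each reaction, mix and wait five minutes. Place the plate on the magnet, remove the cleared liquid and wash twice with fresh 80% ethanol. Let the beads dry briefly, then elute in about 25 µl of water. Expect most of the amplicon back with very little primer. Quantify it and dilute to the concentration your sequencing service requests.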